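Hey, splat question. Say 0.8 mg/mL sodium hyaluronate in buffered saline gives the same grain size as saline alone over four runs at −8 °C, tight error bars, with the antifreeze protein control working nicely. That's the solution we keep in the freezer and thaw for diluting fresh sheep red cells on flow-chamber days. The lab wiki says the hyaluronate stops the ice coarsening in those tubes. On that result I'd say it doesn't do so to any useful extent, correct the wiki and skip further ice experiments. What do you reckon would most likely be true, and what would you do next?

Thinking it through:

My first thought is whether the assay could have hidden real activity. Saline keeps liquid channels between the grains, so coarsening can proceed, and your antifreeze protein shows that you can detect inhibition. Four tight runs leave little room for a large missed effect.

Could hyaluronate behave differently in a tube? As ice grows, it concentrates the polymer in the remaining brine, which becomes viscous and might slow water movement. But that already happens in your splat, by more than tenfold at −8 °C in physiological saline, and grain size didn't change. A colder freezer concentrates it further, and storage lasts longer, so the conditions aren't identical. Still, hyaluronate raises bulk viscosity far more than it slows water diffusion, and cold slows coarsening in plain saline too. I see little reason to expect useful inhibition to emerge there.

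Then there is what the polymer does to the cells. It can affect red cell aggregation and the shear stress in your chamber, which may be why it is in the recipe. Neither depends on ice. Any protection of membranes during freezing is also beside the point, because your cells are fresh and only meet the solution after it has thawed, when the old grain size no longer matters.

I reckon you are very likely right that it has no useful effect on coarsening at this concentration. I'd change the wiki to say that 0.8 mg/mL in buffered saline showed no detectable inhibition in four splat runs at −8 °C with a working positive control, leave the recipe alone and skip further ice experiments.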